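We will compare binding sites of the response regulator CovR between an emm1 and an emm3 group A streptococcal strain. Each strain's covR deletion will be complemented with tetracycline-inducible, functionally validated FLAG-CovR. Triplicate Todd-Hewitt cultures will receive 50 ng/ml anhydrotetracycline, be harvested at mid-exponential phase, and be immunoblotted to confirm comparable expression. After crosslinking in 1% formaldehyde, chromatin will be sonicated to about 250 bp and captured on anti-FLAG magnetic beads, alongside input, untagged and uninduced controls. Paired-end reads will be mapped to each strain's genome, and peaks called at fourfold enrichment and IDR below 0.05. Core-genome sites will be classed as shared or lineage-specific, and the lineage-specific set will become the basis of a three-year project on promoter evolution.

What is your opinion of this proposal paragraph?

What decides whether a CovR molecule is sitting on DNA when the formaldehyde arrives? Its abundance matters, but so does phosphorylation, which promotes dimerisation and binding at many targets. That state is set by CovS and its accessory protein RocA. Here I see a difficulty, because emm3 strains characteristically carry a truncating rocA mutation, whereas emm1 strains generally have functional RocA. The same amount of FLAG-CovR is therefore likely to include a smaller active fraction in the emm3 cell.

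A promoter that needs plenty of phosphorylated CovR could then pass the fourfold threshold in emm1 and miss it in emm3, even with an identical sequence, though labs have reported mixed results on how far phosphorylation changes which sites are detected. It would be classed as lineage-specific, although nothing about that promoter had evolved. An ordinary immunoblot would show matched expression, and IDR would pass the emm1 peak because it is reproducible. Functional validation shows that the tagged protein works, without showing that both hosts activate it equally.

Other worries seem smaller to me. Induction could push CovR onto weak sites, but matched expression limits the resulting bias between strains. Input, untagged and uninduced samples address background capture and leakiness. Mapping to each genome and comparing core sites deals with differing prophage content. Using the same medium and growth phase broadly matches the external signals reaching CovS, although it cannot correct an inherited signalling defect.

I am fairly confident that the paragraph as written risks mistaking a difference in CovR activation for promoter evolution, though I have not seen these isolates' sequences. I would make two changes before basing three years on it. First, establish each strain's signalling state by checking rocA and covS sequences and running Phos-tag immunoblots on rapidly quenched samples from the ChIP cultures. Second, if the expected difference appears, include an emm3 derivative with the defect repaired and phosphorylation matched to emm1. Sites that still differ would be credible candidates for the promoter project, while those that converge would point to upstream regulation.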